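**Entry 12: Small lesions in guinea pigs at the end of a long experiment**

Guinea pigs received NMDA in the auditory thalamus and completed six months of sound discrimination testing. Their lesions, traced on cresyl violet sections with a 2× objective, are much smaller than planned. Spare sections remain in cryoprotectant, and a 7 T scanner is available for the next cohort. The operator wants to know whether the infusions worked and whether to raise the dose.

**Likely cause.** The tracing may be missing much of the damage. Cresyl violet stains the glia that occupy a lesion, which hides the edge of neuronal loss. Expect low-power outlines to capture about half the volume, and less after months of survival, probably because gliosis subsides. Remeasure before changing the dose.

**Remedy for existing tissue**

1. Block spare free-floating 40 µm sections. Apply mouse anti-NeuN (1:2000) for 18 hours at room temperature, then biotinylated secondary (1:500) for one hour, avidin-biotin peroxidase and diaminobenzidine.
2. Starting at random, outline all neuron-free tissue, including gliotic tissue, in every fourth section.
3. Calculate volume as total area × 0.16 mm. Sample more closely when the Gundersen-Jensen coefficient of error is above 7%.
4. Measure an intact structure in both stains to exclude a difference in shrinkage. Where the lesion has collapsed, also compare spared volume with that of shams.

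If NeuN staining is impossible, verify each cresyl violet border at high magnification.

**Prevention in the next cohort**

1. Collect T2-weighted turbo-RARE images one hour after infusion (TR 2000 ms, effective TE 48 ms, 0.08 mm pixels, 0.3 mm slices). At 7 T, the bright region is already well defined and at its greatest extent, whereas vehicle produces hardly any.
2. Locate the needle tip, trace the bright areas and multiply their sum by slice spacing.
3. Match the first scans, including vehicle controls, to histology and choose a cutoff. Exclude later animals that fall below it before testing starts.
4. Use the scan only to judge success. It exaggerates final volume around fivefold, with too much individual variation for a correction factor.

**Limits.** The supporting evidence is narrow, comes from rat midline thalamus and is not consistent across laboratories. Confirm both scan timing and the gap between stains in your own guinea pigs.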